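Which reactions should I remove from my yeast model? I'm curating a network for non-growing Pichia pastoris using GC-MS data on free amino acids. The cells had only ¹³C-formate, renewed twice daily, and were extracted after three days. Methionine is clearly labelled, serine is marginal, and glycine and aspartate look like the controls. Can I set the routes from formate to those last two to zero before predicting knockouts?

Don't remove them on these data. Those pools may have been labelled on day one and lost it since. Cells living on formate alone probably starve, even with fresh additions, and unlabelled biomass carbon then flushes through their free metabolites. Methionine can stay labelled as the others fade, so your pattern fits. False zeros would carry into your knockout predictions.

Repeat with a harvest near 24 hours and matched unlabelled cultures. At each renewal, work out how far formate has fallen since the last feed, per hour and per unit of cell density. Should that rate tumble before 24 hours, stop and extract.

For each reliable fragment, subtract the sample's corrected M+0 fraction from the control's. If the difference exceeds analytical error and replicate scatter, your model must let label reach that metabolite. Check fragments lacking the carboxyl carbon before assigning a direct route, because carboxyl-only label can come from refixed CO₂.

The best harvest time isn't firmly established, so include 2-hour and 72-hour samples to see the rise and any fall in your own strain.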